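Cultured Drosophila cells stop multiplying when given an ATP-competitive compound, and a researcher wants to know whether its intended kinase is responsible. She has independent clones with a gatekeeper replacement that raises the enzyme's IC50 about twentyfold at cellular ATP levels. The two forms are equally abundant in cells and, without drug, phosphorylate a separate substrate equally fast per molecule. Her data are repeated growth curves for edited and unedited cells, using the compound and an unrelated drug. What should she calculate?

Begin with how a dose becomes a growth measurement. Let A be the cell's uninhibited activity toward the kinase's substrate, and let K be the concentration that halves it. For simple inhibition at concentration c, the remaining activity is

a(c) = A/(1 + c/K).

Suppose the drug acts through this kinase, and growth falls by half when activity reaches a level T. Setting a(c) = T gives

EC50 = K × (A/T − 1).

Dividing the edited value by the unedited value, with equal drug uptake, gives

R = (K_mut/K_wt) × (A_mut/T_mut − 1)/(A_wt/T_wt − 1).

The first factor is biochemical resistance. The rest matters when a substitution lowers A. Such cells may maintain growth through a backup kinase, and if the compound inhibits that too, R can be pulled to one or below. One would then need a selective backup inhibitor and a backup-sparing target inhibitor to interpret it. That behavior has been inferred for only one kinase, and substrate phosphorylation is the first check for it.

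Here, abundance and substrate phosphorylation are both unchanged, so A_mut = A_wt. Nothing has been lost that a backup must replace, and there is no reason to expect T to differ. The remaining factor cancels, and the usual analysis follows.

1. Fit full curves and obtain each EC50 within each independent experiment.

2. Calculate x = ln[EC50(edited)/EC50(unedited)] for each clone, and check that the clones agree.

3. Across n experiments, report R = exp(mean x) with limits exp(mean x ± t × s/√n), where s is the standard deviation and t is the critical value for n − 1 degrees of freedom. Replicate enough to resolve 1.5-fold.

4. Repeat the calculation for the unrelated drug to detect general sensitivity changes.

An R clearly above one for the compound alone supports on-target action. It need not reach twenty, since other targets may limit growth at high doses. A precise R near one suggests that another target dominates.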